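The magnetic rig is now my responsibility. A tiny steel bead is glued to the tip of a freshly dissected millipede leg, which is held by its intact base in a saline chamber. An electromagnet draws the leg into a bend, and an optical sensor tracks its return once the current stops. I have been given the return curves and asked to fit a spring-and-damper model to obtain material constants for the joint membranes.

A good fit wouldn't tell me what the spring is. These legs still have their coxae, which may be narrow enough to stop hemolymph escaping. The magnet would then pressurize the leg just as forceps would, and I'd be assigning a hydraulic effect to membrane material.

Before fitting, I need to give that fluid an exit. I'll inspect the basal aperture and run consecutive pulses, looking for slowing that might betray a leak. Then I'll amputate the coxa, remount without pinching or gluing the stump closed, and match the original deflection. Finally I'll move the bead to a single joint with an open half-segment on either side.

If returns suddenly take seconds and the single joint doesn't come back, I'll report probable local hydraulics and withhold the constants. If it returns promptly, I'll sever the ventral membrane alone and see whether the motion disappears.

I mustn't read a ratio of return times as a ratio of forces. The trapped-fluid account is also lightly tested, and cuts do harm, so I'll request torque-angle measurements with pressure held fixed.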